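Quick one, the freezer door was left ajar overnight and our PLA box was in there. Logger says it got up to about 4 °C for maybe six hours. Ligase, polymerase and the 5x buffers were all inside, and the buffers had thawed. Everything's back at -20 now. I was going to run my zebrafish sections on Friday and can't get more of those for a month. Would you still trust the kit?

Yes, I'd expect the kit to be fine. Six hours at about 4 °C is a mild excursion. The enzymes are supplied in glycerol and generally tolerate that, and one extra thaw shouldn't hurt the buffers. Since the sections are hard to replace, though, I'd confirm it before Friday.

1. Thaw the 5x buffers fully and vortex them, making sure any precipitate in the ligation buffer dissolves. Keep the amplification buffer out of the light. Just flick and spin the enzymes, and keep them in a freezer block.

2. Run fixed cells or spare tissue with an antibody pair that has worked well for you, plus a control missing one primary. Use your normal conditions, which for standard fluorescent Duolink are 30 minutes of ligation and 100 minutes of amplification at 37 °C. With primaries on for an hour or two, it fits into a day.

3. Compare with earlier images at the same microscope settings. If dot number and brightness are similar and the negative is clean, go ahead.

If the signal is clearly down, repeat with borrowed or fresh reagents, swapping the ligation and amplification components separately. Fewer dots of normal brightness would hint at ligation, while uniformly faint dots would point towards the polymerase. If you can't get a good test by Friday, keep the sections in storage and wait for new reagents.

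On the day, include the positive control again and hold back a few sections if you can. Check where the PLA probes were too, as Duolink probes belong at 4 °C and shouldn't go into the freezer with the rest.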